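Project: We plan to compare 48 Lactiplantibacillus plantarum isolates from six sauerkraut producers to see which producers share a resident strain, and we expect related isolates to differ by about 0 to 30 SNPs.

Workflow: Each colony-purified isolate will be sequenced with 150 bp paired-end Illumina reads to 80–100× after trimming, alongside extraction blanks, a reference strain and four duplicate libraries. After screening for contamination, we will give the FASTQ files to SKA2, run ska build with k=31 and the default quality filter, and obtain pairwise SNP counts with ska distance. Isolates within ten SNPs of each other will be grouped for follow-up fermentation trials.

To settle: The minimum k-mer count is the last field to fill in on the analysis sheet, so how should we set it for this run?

At 80 to 100× coverage, we should have a wide gap between real k-mers and sequencing errors. A 150 bp read contains 120 k-mers of length 31, so a typical single-copy k-mer will appear about 64 to 80 times. Trimmed read ends and quality filtering will lower that somewhat, but we should still see it dozens of times.

Setting the count too low would admit errors, which could create ambiguous calls or false differences near our ten-SNP boundary. However, an erroneous k-mer has to recur with the same wrong base at the same position. If the error rate after filtering is around one in a thousand, we expect any particular wrong base only about 0.02 to 0.03 times per site. Across a genome of roughly 3.3 million bases, some errors will appear twice and a few three times, but independent errors should almost never appear five times.

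Setting it too high would discard real k-mers in thinly covered regions, hiding SNPs and making isolates look closer than they are. That would be a concern with shallow sequencing, but even a region at a third of our usual depth should comfortably clear five. L. plantarum also has moderate GC content, so we have little reason to expect widespread dropout from base composition.

Foreign DNA or a mixed culture could supply repeated k-mers that this arithmetic doesn't cover. We are already purifying colonies, screening for contamination and running blanks, though, and the reference strain and four duplicate libraries will show whether the workflow produces differences of its own. Fitting a separate cutoff to each isolate would gain us little, since our depths are so similar and the gap is so wide.

We can be confident that the usual setting suits this run. We should enter 5, the SKA2 default for reads, and use it for all the samples.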